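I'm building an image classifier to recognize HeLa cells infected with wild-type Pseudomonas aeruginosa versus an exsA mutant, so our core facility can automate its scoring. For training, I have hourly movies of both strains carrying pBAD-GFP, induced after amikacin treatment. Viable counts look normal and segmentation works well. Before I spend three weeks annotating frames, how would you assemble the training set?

Plan on collecting new wild-type movies. Inducing pBAD-GFP can weaken type III secretion and cytoplasmic spread, while the mutant remains vacuolar regardless. Your classifier could learn an artificially mutant-like wild type, even with normal viable counts.

Replace wild type's plasmid with a type III secretion promoter GFP reporter. Leave the mutant inducible, because that promoter needs ExsA. Infect at a multiplicity of 10, change to 200 µg/mL amikacin with propidium iodide at 3 hours, and give only the mutant 1% L-arabinose at 3.5 hours. Image hourly from 4 to 20 hours and annotate invaded cells that exclude the dye. Train on segmented shapes and locations, since brightness now reflects different promoters.

Evidence for this bias is limited to one background and construct, so first compare wild-type spread under both labels. Also compare density-normalized supernatant proteins on a gel after 2 mM EGTA, with and without plasmid, each with and without arabinose. Reuse the old wild-type movies only if spread and secretion are both preserved.

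Tell users that the new wild-type class covers bacteria expressing the secretion system and underrepresents vacuolar ones.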